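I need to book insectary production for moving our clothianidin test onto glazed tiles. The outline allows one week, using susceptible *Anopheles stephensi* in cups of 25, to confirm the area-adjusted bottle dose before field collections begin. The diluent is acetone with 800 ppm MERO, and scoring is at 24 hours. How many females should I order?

The number depends on whether one confirmation will do, and this is an additive-assisted recipe going into unfamiliar equipment. Its strength was established for the combination, so matching mass per area may not be enough.

Plain acetone recipes do carry over roughly, but those needing MERO run about 10 to 200 times weaker on tiles, and the cause is unresolved. I'd probably end the week with a live colony and no usable dose.

I'll book three rounds instead. About 100 females will test tolerance of 2000 ppm MERO against acetone alone. That comes first because tile potency is so much more sensitive to MERO that changing it later would void the calibration. Another 450 will cover duplicate cups for a control and eight fivefold doses, from 500 to about 0.006 mg/m². I'll reserve roughly 900 more for intermediate doses and the upper plateau on independently coated batches, and schedule field testing after that.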